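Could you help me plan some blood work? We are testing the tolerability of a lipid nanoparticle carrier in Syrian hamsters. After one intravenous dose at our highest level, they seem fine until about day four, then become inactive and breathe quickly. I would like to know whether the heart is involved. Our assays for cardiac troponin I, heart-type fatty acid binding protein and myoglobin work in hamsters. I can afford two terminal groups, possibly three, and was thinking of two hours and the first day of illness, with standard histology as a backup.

I would move your two groups to about 24 and 48 hours and use the third at 6–8 hours. That change matters more than anything else here.

Heart cells may take hours to start leaking, so your first bleed could be too soon. Continued leakage can then hold markers up for a day or more while the hamsters seem fine. Once it stops, the blood can return to normal with the damage still present, so your second bleed could be too late. Standard histology is a weak backup because an injured heart can look normal under a light microscope.

Begin by checking your cage observations for the earliest change in behavior. If any comes near 24 hours, take that group sooner. Immediate signs, or a mechanism suggesting fast injury, would justify a sample at one to three hours. Cumulative toxicity would call for later ones.

Please treat my times as provisional. They derive from a single protein agent in other species, and results conflict over whether troponin is back down after 36 hours or still high at 48. You can test them, if more animals become available, at around 2, 6, 12, 24, 36, 48 and 72 hours, stopping at humane endpoints. Carry forward the earliest definite rise and one later raised point. Add an illness group only after covering the quiet days. It may be positive, but a negative would not reassure me.

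Give every collection its own vehicle controls, and bleed all animals the same way, ideally without puncturing the heart. Agreement among markers strengthens the case, though troponin counts most because the others also leak from skeletal muscle.

Finally, put small pieces of heart in glutaraldehyde for electron microscopy, including from hamsters euthanized when sick. Let a troponin increase stand even if slides or echocardiograms look normal. If nothing rises, write that no increase was detected at those particular hours.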